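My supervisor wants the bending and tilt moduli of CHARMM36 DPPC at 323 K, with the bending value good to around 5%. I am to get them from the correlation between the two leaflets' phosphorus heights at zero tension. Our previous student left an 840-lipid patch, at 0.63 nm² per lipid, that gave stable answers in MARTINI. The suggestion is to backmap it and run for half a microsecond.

Before spending the allocation, I'll count usable modes. Leaflet coupling fades at qd ≈ 0.82 nm⁻¹ in this force field, compared with roughly 1.1 in MARTINI, so my 0.9qd cutoff drops to 0.74.

The old patch has L = √(840 × 0.63/2) ≈ 16.3 nm. Its wavevectors, (2π/L)√(i² + j²) with integer indices, begin at 0.39, 0.55 and 0.77 nm⁻¹. That leaves me two points for three parameters, regardless of duration.

I'll treat 1,500 lipids as the minimum and build 1,800 for this precision. That gives 0.26, 0.37, 0.53 and 0.59, plus a borderline fifth. Half a microsecond is probably too short for such slow waves, so I'll schedule double and extend as needed.

Then I'll calculate C = Re⟨h₊h₋*⟩ from the leaflet Fourier amplitudes and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], solving for qd along with bending κ and tilt κθ, and revising the cutoff afterward. Scatter among equivalent wavevectors and sensitivity to the range will set my error bars.

I expect about 26 kT and 60 mN/m, with tilt trading off against qd. MARTINI's moduli really are different, so matching them would not demonstrate convergence.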